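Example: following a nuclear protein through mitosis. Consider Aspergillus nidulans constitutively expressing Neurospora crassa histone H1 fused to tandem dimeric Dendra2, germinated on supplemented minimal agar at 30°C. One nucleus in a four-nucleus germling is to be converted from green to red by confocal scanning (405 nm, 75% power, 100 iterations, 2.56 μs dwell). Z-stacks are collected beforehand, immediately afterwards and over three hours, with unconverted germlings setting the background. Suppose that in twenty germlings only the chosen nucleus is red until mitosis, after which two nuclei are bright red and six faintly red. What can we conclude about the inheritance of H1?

Conversion is irreversible and newly made Dendra2 is green, so red marks H1 that was present during the pulse. The four nuclei share a cytoplasm and divide almost synchronously, giving eight, and the two bright ones are most simply read as daughters of the converted nucleus.

Might the other six be red because stray light converted their parents? Those parents would then have been red immediately after the pulse, and they were not. Gradual conversion during imaging would also appear in the unconverted germlings that set the background. The faint signal therefore came from the chosen nucleus. Its timing makes sense, because Aspergillus nuclear pores partly disassemble at mitosis, letting H1 that comes off chromatin enter the cytoplasm and reach other nuclei.

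We can conclude that existing tagged H1 is inherited preferentially, but not exclusively, by the daughters of its own nucleus. It stays within that nucleus during interphase, and at mitosis a portion is shared with the other nuclei in the germling.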